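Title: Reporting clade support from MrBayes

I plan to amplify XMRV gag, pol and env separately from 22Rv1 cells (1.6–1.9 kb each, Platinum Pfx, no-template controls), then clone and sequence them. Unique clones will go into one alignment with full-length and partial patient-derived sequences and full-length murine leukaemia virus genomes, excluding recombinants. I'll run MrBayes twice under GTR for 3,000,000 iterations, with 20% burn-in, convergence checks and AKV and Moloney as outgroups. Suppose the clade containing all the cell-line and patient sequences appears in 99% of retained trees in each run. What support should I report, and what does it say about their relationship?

The gag, pol and env clones share no sites with one another, so it is worth asking whether they can be placed sensibly in one tree. They can here, because the full-length patient sequences and murine leukaemia virus genomes span all three regions. MrBayes treats the unsequenced positions as missing data, and each clone is placed using the 1.6–1.9 kb it shares with those genomes. That is a substantial amount of sequence, and excluding recombinants reduces the risk of different regions supporting conflicting trees.

Missing data could blur the branching order among very similar fragments within the clade. Your question, however, concerns membership of the whole clade. A fragment with too little information would tend to wander in and out of it and lower its support, whereas all of them stay inside in 99% of trees. The mixed lengths give no good reason to discount that result.

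Report a Bayesian posterior probability of 0.99. This is the proportion of retained trees containing the clade, and it estimates the probability that the clade is correct given the alignment, model and priors. Label it as a posterior probability so that it is not mistaken for a bootstrap value. Give the GTR model, the two runs of 3,000,000 iterations, the 20% burn-in and your convergence diagnostics alongside it.

The result strongly supports the cell-line and patient sequences sharing a more recent common ancestor with one another than with the other viruses sampled. Which gave rise to which is a separate question, addressed by the branching and diversity within the clade.

Suitable wording would be: "The 22Rv1 and patient-derived XMRV sequences formed a strongly supported monophyletic group in a tree rooted on AKV and Moloney MLV (posterior probability 0.99 in each of two independent runs)."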